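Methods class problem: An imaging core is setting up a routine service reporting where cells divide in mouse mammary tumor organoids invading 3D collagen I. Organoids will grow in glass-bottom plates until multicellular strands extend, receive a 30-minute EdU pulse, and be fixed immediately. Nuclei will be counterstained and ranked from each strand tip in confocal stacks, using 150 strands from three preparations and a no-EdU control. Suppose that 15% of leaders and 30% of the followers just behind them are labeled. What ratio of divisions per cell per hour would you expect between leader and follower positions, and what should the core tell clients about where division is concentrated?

Your numbers suggest a ratio of 0.5, so consider what has to hold for that to be a ratio of division rates. With one leader and one follower per strand, you would have about 22 and 45 labeled cells, a difference of roughly three standard errors. Provided the three preparations agree, chance is an unlikely explanation. The no-EdU control handles background, and poor penetration would hardly favor followers over the exposed tips. Immediate fixation also leaves little time for labeled cells to move.

The labeling difference is therefore credible, but it tells you where cells are replicating DNA. Converting it to a rate requires the duration of S phase. If that lasts eight hours in both positions, about 0.019 and 0.038 cells complete it per cell per hour. If leaders take four hours and followers eight, the same labeling gives equal rates.

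Even equal durations would not settle where cells divide, because mitosis follows S phase by several hours. Cells in invading strands can exchange positions on that timescale, and leaders get replaced. A cell could replicate its DNA as a follower, advance during G2 and divide at the tip. Tips would then be poor in EdU while hosting as many divisions as the positions behind them, or more. Alternatively, leaders could drop back before dividing, pushing the true ratio below 0.5. I cannot tell how strongly movement is coupled to the cycle in your organoids, but nothing in this design tests it, and more strands would only sharpen the same ambiguous number.

These data therefore do not determine the division ratio, and reporting 0.5 carries a real risk of pointing clients to the wrong location. Tell them that leaders are about half as likely as followers to be in S phase. To offer a service on where division occurs, use live imaging with a nuclear label, score each mitosis by its position at that moment, and divide by the cell-hours observed at that position.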